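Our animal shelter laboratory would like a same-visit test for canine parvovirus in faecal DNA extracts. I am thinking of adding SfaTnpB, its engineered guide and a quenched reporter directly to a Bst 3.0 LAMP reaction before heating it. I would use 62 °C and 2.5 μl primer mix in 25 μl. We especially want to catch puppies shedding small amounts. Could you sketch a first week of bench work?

On Monday, rewrite the protocol for 48 °C and a more dilute reaction. Your proposed mix copies DNA efficiently between 54 and 65 °C but leaves the reporter silent, so even heavy shedders would read negative. Dropping to 55 °C, which the nuclease tolerates in isolation, is not enough. Best detection comes at 46–48 °C with primers reduced.

On Tuesday, make 35 μl reactions containing just 1.2 μl primer mix and 1 μl Bst 3.0, since together these inhibit SfaTnpB. Resist cutting primers much further, which dims the result. Supply 750 nM guide and 250 nM each of nuclease and reporter. After 40 minutes, stop with 5 minutes at 80 °C.

On Wednesday, titrate a standard beside water controls, looking for detection down to a few copies per microlitre. Add 44 °C if you compare temperatures. Let fluorescence decide, because bright reactions need not show a gel ladder.

Spend Thursday and Friday on related non-targets and paired qPCR of faecal extracts. If those checks are satisfactory, take the dilute 48 °C version forward.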